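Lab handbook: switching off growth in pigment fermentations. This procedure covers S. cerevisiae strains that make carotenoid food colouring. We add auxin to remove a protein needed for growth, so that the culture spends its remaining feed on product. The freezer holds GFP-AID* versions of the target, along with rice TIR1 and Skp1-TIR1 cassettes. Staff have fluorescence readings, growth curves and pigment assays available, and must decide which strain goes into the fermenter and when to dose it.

1. Start with Skp1-TIR1 if you can wait two to three hours. In this yeast the fusion tends to slow degradation and protect the baseline, whatever ligase assembly or fission yeast practice might suggest.

2. Reserve plain TIR1 for urgent shutoff. It can clear nuclear targets in roughly twenty minutes, but expect about a third to be missing throughout the growth phase.

3. Use a medium-strength promoter, because strong receptor expression increases leak.

4. Calculate leak = 1 − F(receptor)/F(no receptor) from background-subtracted fluorescence without auxin. Keep the tag identical, since tags affect brightness.

5. Add 1 mM NAA to early log test cultures and follow F(t)/F(0), including receptor-free cells because NAA can dim GFP. Keep the least leaky design that is fast enough. Always run this check, as the ranking rests on limited reporter work.

6. Compare untreated tagged and untagged strains for target abundance and pigment, since good growth can conceal tag effects.

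7. Test dosing before and after the diauxic shift. Stopping growth before the pigment pathway is induced can cost half the titre or more.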